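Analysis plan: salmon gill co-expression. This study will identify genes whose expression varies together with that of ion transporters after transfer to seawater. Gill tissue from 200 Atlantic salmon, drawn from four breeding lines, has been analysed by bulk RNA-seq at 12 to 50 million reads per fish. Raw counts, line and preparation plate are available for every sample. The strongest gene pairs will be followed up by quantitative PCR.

For many genes, doubling the library size does not double the count. A single scaling factor per fish can therefore leave expression dependent on library size, producing false partnerships or obscuring real ones. We will test for this regardless of how the PCA looks.

After normalization, each gene's Spearman correlation with L, the log total of filtered raw counts, will be compared with ±2/√200, or about ±0.14. Roughly 5% should exceed these bounds by chance. For each candidate pair A and B, we will plot both genes against L and compare their correlation with the partial correlation, (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)].

Ordinary scaling will be retained if dependence is negligible. Otherwise, we will apply RUV-III, starting with housekeeping genes as negative controls. Within each line and plate containing at least 12 fish, averages of the three largest and three smallest libraries will serve as pseudo-replicates. We will remove the fewest factors that eliminate the dependence while preserving line differences and known co-expression. If groups are too small, each gene will instead be regressed on L. Either correction may remove biology confounded with library size.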